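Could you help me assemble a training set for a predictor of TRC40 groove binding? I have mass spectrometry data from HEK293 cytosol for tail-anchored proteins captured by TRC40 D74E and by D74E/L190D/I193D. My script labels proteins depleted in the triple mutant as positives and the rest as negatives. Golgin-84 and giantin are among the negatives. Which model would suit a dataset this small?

Fix the labels before choosing a model. The aspartates can change the groove's selectivity, shedding ordinary clients while retaining golgins with a central transmembrane histidine. Your predictor could therefore learn to reject real clients. Inspect every transmembrane segment, flag central histidines, and mark retained proteins as unresolved. Then blot pull-downs with D74E/L190K/I193K, dividing client by bait and comparing with D74E. Loss with lysines supports a positive label, while retention with both mutants suggests another binding mode. The charge explanation remains a hypothesis, so mutate the histidine before treating it as causal.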